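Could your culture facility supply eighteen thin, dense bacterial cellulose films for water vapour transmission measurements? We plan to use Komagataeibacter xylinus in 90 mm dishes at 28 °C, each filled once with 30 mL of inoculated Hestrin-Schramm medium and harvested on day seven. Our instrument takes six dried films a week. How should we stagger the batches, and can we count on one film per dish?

Your count depends on each floating pellicle remaining a single piece. That fails when cultures are topped up to make thick slabs, because fresh medium submerges the pellicle and another grows above it. For those jobs we anchor the first one in 1 mm mesh at the initial liquid surface.

Your dishes, though, are filled once and harvested at about the time growth would stall. Ordinary unfed culture is the right method for a thin, dense film, so we'll use plain dishes, and you can expect one film from each.

We'll start six dishes on each of three successive Mondays, using a fresh starter each time. Allow a week for growth and a few days for washing and drying. Record each film's batch and dry thickness, since you'll need both when comparing transmission rates.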